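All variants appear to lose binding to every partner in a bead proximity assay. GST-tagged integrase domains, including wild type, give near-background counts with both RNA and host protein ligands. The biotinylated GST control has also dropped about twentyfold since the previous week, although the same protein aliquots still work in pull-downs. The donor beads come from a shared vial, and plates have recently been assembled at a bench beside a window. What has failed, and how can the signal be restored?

The donor beads have most likely been photobleached by daylight. Biotinylated GST bridges the two beads directly, so its collapse points to the detection system. Use a fresh donor vial, handle it below 100 lux or under green filters, and incubate plates sealed in the dark. Bleached beads won't recover.

To confirm, test old and fresh donors against old and fresh acceptors in dim light, using a few nanomolar biotinylated GST, 20 µg/mL of each bead and a one-hour incubation. Include blanks without protein.

1. If only fresh donors work, the shared stock is damaged. Discard it and warn the other users.
2. If every combination works, the exposure happened during assembly, and moving away from the window is enough.
3. If recovery follows the fresh acceptors, replace those.
4. If nothing works, remake the control dilution and buffer. Exclude azide, which quenches singlet oxygen, and free biotin or glutathione, which can block capture. Should that fail, check the Alpha protocol and try another reader.

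Once the control is back near its earlier counts, repeat wild type against each partner before judging the variants. Cross-titrate from about 1 to 300 nM, since excess protein also lowers the signal. Keep your own foil-wrapped donor aliquots at 4 °C, and put the control on every plate.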